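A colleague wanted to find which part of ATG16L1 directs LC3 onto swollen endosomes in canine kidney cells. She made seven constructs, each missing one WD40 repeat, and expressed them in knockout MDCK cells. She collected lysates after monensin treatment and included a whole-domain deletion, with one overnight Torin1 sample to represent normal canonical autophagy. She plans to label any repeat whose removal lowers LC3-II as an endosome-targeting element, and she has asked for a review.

This panel cannot map targeting, because every deletion breaks the same propeller. Expect all seven to lose canonical lipidation too, performing worse than whole-domain removal. Even FIP200 binding can fail with its site intact. She should use K490A to separate the pathways.

Her overnight control could also hide hours of delay and suppressed basal turnover. Published findings on whole-domain removal vary, so she should check it against expression-matched, full-length rescue. That means measuring untreated long-lived protein degradation and sampling LC3-II, with and without bafilomycin, from one through 24 hours of Torin1.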